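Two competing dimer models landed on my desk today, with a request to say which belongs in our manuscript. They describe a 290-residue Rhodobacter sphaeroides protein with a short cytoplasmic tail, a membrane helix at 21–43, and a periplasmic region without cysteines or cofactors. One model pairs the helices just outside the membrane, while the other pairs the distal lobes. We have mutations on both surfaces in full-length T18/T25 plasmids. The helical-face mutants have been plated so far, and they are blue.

It is tempting to declare for the distal lobes, but anchored fusions can stay blue with a damaged interface. Crowding in the membrane or bridging by other proteins might be responsible, though neither is proven. To separate these models, I need to test the periplasmic region loose in the cytoplasm.

1. I will clone residues 42–290 with no signal peptide. This is the decisive change. It removes the tail and nearly all the anchor while keeping both candidate surfaces. Neither model relies on the transmembrane helix, and there is no disulfide or cofactor to lose.
2. I will place T18 and T25 at the N-terminus and put every mutation in both.
3. I will test wild type against empty vectors, starting with overnight spots at 30°C on 40 µg/mL X-gal and 100 µM IPTG. If it gives no signal, I go straight to crosslinking.
4. I will plate both mutant sets beside wild type, running full-length pairs in parallel. Their color cannot cancel a loss in the short construct.
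5. I will immunoblot the negatives, since a degraded fusion also gives a white spot.
6. I will crosslink representative affected and unaffected mutants as full-length proteins, because the plate method is qualitative and its generality is uncertain. In a cysteine-free background, each model gets a variant with one cysteine within about 8 Å of its counterpart, with a distant site as a negative control. After checking that the original phenotypes persist, I will treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type.

I will favor the surface where stable mutants lose signal and crosslinking agrees. A fainter dimer band could also reflect a changed conformation, so the manuscript must allow for that. Any claim about activity will need a separate assay.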